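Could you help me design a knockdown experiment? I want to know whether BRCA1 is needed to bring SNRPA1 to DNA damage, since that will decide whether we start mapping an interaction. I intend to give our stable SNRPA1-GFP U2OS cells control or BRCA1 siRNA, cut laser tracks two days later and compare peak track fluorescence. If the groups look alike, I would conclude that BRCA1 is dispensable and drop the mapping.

Your comparison needs a control stripe that the knockdown could take away. Without drugs, stable SNRPA1-GFP forms little or none in U2OS cells, so your groups could look alike even if BRCA1 were essential. Inhibiting transcription or splicing reveals recruitment, and the design should be built on that.

1. Split each siRNA group into vehicle, 50 μM DRB and 100 nM spliceostatin A. Use two independent BRCA1 siRNAs and confirm depletion by immunoblot.

2. Add the drugs one hour before irradiation, staggering the dishes. Do not leave them on throughout the knockdown. Long DRB treatment reduces RAD51, and two days of spliceostatin A induces γH2AX by itself.

3. Use one set of laser settings for everything, including GFP-only cells. Record starting brightness, choose similarly bright nuclei across groups and begin imaging immediately after damage.

4. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Count a rise above one only when it exceeds the fluctuation in undamaged regions.

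5. Compare control and knockdown peaks within each drug condition, across independent repeats. Stain for γH2AX to make sure both groups were damaged.

6. Should the control siRNA cells have γH2AX tracks but no GFP stripe with either drug, repeat the comparison with transient SNRPA1-GFP at about two to four times the stable level. Two flat curves cannot answer your question.

7. State the condition in your conclusion. A stripe that needs a drug is inhibitor-dependent, and its requirements do not establish what endogenous SNRPA1 normally does.

Make the mapping decision from conditions with a clear control stripe. If well-depleted cells keep that stripe, conclude that BRCA1 is not detectably required there and set the mapping aside. If both siRNAs weaken it despite comparable damage, conclude that BRCA1 contributes under those conditions and go ahead.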